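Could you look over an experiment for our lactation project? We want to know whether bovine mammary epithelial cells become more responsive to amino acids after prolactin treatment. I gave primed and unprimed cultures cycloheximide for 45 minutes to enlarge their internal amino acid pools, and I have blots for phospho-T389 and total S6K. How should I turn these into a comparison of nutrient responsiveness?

I would repeat the stimulation with amino acids themselves. Your drug also halts production of NPRL2, which helps GATOR1 restrain mTORC1. A difference between your cultures could therefore reflect how quickly each loses that restraint.

Tagged, overexpressed human NPRL2 has a half-life near 15 minutes, a rate that would leave about an eighth after your incubation. The native bovine protein could be more stable, and its loss has not been shown to drive the signal, so you cannot calculate a correction.

Move both groups into amino acid-free medium for 50 minutes, using dialyzed serum if they need serum. Restore normal medium concentrations with a warm, neutral amino acid mixture containing glutamine. Hold glucose, serum and each group's prolactin steady. Lyse 10 minutes later, and compare each group's phospho-T389/total S6K ratio with its own mock-fed control.

Should you need cycloheximide, sample drug and vehicle cultures at 0, 5, 10, 15 and 30 minutes. Using a validated antibody, check whether amino acids and phosphorylation climb before NPRL2 drops. Meanwhile, label your existing blots as responses to translation inhibition.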